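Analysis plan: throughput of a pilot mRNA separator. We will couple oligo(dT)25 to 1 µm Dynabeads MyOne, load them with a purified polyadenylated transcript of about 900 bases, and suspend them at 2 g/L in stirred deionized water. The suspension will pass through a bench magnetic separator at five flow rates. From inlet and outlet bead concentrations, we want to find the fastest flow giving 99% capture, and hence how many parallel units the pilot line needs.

Capture data arise from a contest between magnetic force and drag on whatever particles enter the separator. Force grows with magnetic volume, while drag grows roughly with diameter, so clusters are caught more readily than individual beads. In deionized water, these loaded beads form clusters several micrometres across within minutes, despite vigorous stirring. The proposed feed could therefore overstate the allowable flow and lead us to order too few units.

The beads remain single in stirred high-salt lysis/binding buffer with SDS, although salt screening alone would predict the reverse. We therefore amend the plan as follows.

1. Prepare buffer containing 15.76 g Tris-HCl, 21.20 g LiCl and 10.0 g SDS per litre, at pH 7.5. Use it for every feed and sizing dilution.
2. Before each test, probe-sonicate 0.4 L of suspension for 1 minute at 52.3 kW/m³, about 21 W delivered. Do this after storage too, because refrigerated or frozen beads clump even in buffer and stirring does not reliably separate them.
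3. Where intact RNA is required, sonicate before loading. The dose preserves binding capacity, though it may release some oligo(dT) and could damage bound RNA.
4. Keep the feed stirred, and confirm that its particle size is near 1 µm. Redisperse and recheck any oversized feed before running it.
5. At each flow rate, calculate capture as 1 − (outlet concentration / inlet concentration).
6. Select the highest tested flow that meets 99% capture. Divide the required pilot flow by this value and round up to obtain the number of identical units.

Only runs with dispersed beads in buffer will enter the calculation on which we order equipment.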